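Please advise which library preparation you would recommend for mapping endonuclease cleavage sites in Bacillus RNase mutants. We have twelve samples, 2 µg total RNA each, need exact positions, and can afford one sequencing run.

I recommend 5′-monophosphate ligation sequencing with UMIs, which maps RNase Y and RNase III cuts to the nucleotide.

1. Ligate a UMI adapter to 1 µg of DNase-treated, unfragmented RNA with T4 RNA ligase 1, including a synthetic monophosphorylated spike-in.
2. Deplete rRNA, reverse transcribe with tailed random primers, and amplify for about 12 to 15 cycles.
3. Pool all twelve with 10 to 20% PhiX, aiming for 15 to 20 million 75-base reads each.

Use some remaining RNA for ordinary RNA-seq in the same run, to distinguish lost cleavage from lower expression. If your enzyme leaves 5′ hydroxyls, as MazF does, phosphorylate with T4 PNK first. In B. subtilis lacking RNase J1, MazF products can be trimmed to monophosphate ends 2 nt or more downstream, so take the upstream, PNK-dependent peak as the cut. Add 3′-end sequencing if RNase J1 is present and likely to erase downstream fragments. Pilot the preparation on spare RNA first.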